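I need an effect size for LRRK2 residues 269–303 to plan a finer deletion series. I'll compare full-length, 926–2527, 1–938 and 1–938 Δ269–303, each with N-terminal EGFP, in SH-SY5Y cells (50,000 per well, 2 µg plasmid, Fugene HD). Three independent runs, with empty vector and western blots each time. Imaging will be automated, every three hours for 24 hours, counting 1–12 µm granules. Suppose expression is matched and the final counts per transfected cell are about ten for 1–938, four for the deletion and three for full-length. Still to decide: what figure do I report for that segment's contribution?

The comparison that isolates residues 269–303 is 1–938 against its own deletion, where counts fall from ten to four. Using full-length as a baseline would give six of seven excess granules, or 86%, but full-length also contains the segment, so it cannot represent the background without it.

EGFP could influence aggregation through its weak dimerisation. However, both fragments carry the same tag in the same position, far from the deletion in sequence, at matched expression. To explain a 2.5-fold difference, the tag would have to interact very differently with the two, and nothing suggests that. It is more likely to shift absolute counts modestly.

Removing 35 residues from the armadillo repeats could also disturb neighbouring structure. Gross misfolding would more usually increase aggregation or lower protein levels, neither of which occurs here. Subtler effects are something the finer deletions can explore.

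The figure to report is a reduction of about 60% in granules per transfected cell at 24 hours, or six fewer granules, on deleting 269–303 from EGFP-tagged 1–938. This brings counts close to the full-length level, although it does not measure the segment's contribution within full-length LRRK2. The finer series should allow for partial effects within that ten-to-four window.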